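Dear student,

When we define a good observation by its most familiar form, we stop counting the others. Biologists identifying whales often keep only side-on photographs, as fin matching requires. But sunken shark-bite scars can read better obliquely, probably thanks to shading, and discarding those frames risks counting one whale as two.

Biologists sorting the outer layer of larval zebrafish hearts usually reject cells showing a muscle label. Some true outer cells on the ventricle show it faintly, for no known reason, so that region is underrepresented. In both, a sensible exclusion strips out one kind of real evidence.

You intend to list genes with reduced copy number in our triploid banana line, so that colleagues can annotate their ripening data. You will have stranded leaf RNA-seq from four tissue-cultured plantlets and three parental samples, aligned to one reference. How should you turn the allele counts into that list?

You must decide what qualifies as real, and the familiar definition, a result that repeats, would exclude anything that truly varies. Plantlets of one line can have different deletions, or be mosaics of deleted and intact cells. A loss seen once is your oblique photograph, and a loss with a lingering allele is your faintly labelled cell. Reject them, and colleagues could mistake a deletion present in most plants for gene regulation.

Leave the plantlets unpooled, and demand agreement only for point markers. Set each against sites heterozygous in all parental samples, recording runs of neighbouring genes with complete or partial loss. Genotype DNA at two sites per run in dozens of plants and several tissues, and confirm copy number by digital PCR before circulating the list.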